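A thin film forms between the two liquids when crosslinked bacterial extract is shaken with phenol and chloroform and then spun. Researchers sequence it to locate protein-bound DNA. In certain species, regions associated with silencing proteins are underrepresented, probably because they partition elsewhere, and so are overlooked.

Metabolic engineers face a similar difficulty when they keep only a cell pellet. In fluoride-fed bacteria, a charged fluorinated sugar ends up mainly in the medium, perhaps by leakage or export, and productive cells appear idle. The mechanisms differ, but each procedure assumes that its target reaches the collected fraction, and that fraction alone cannot test the assumption.

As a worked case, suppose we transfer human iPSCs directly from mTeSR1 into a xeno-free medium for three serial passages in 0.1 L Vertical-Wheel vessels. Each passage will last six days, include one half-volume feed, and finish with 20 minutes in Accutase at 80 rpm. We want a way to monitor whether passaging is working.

Our equivalent of the film or pellet is the single-cell suspension, and whatever fails to reach it escapes inspection. A viability stain sees neither ruptured cells nor those snared in released DNA. We could approve successive harvests while wasting much of the culture. Saving the waste, which works for the sugar, will not make ruptured cells countable, so we must measure the input.

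In this system, changing medium can reduce recovery to roughly 30–70% while viability remains in the eighties. Before every harvest, pellet a well-mixed 3 mL sample and give it 20 minutes in 1 mL Accutase at 37°C, flicking occasionally and triturating only at the end. Correct for the threefold concentration, then calculate:

Recovery = 100% × total harvested cells / (pre-harvest cells/mL × remaining culture volume).

Compare this with mTeSR1 vessels. A much lower value probably reflects medium-dependent shear sensitivity, as the tube was digested just as long. Accept the process only if recovery, expansion and morphology hold through all three passages.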